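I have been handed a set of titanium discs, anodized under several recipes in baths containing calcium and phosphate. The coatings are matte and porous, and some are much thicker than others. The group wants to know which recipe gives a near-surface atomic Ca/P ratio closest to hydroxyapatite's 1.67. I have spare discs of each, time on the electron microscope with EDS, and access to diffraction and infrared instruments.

Most people would lay the discs flat, collect spectra from above and pick the ratio nearest 1.67. But rough coatings can read up to about 0.5 higher that way than in cross-section, so a calcium-poor coating could beat real apatite. The gap varies between coatings, so I cannot subtract a constant. At 12 kV the beam samples roughly 1–1.5 µm of dense apatite, blending the layers of thin coatings. On thick ones, calcium-rich deposits or absorption of phosphorus X-rays by rough features are possible but untested causes.

I therefore need polished sections, which give me flat geometry and a choice of depth.

Before cutting, I will collect thin-film diffraction patterns and face-on spectra for every recipe, rejecting none on its face-on ratio. Then I will section perpendicular to the coating, mount in conductive resin, grind, and polish with diamond and colloidal silica. Images will show the layer thicknesses and whether the outer edge survived.

Each recipe needs at least three separate line scans from the metal outward, preferably on replicate discs, at 12 kV and 5,000–10,000×. I will take about three points per micrometer on thick coatings and ten on thin ones. Neighboring points overlap, so they are not replicates.

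The outer layer starts where titanium falls and calcium and phosphorus level off, and ends where both drop into the resin. I will average its outermost 2 µm, excluding resin and voids and narrowing the window if it reaches the inner layer. For coatings around 1 µm thick, I will use 0.5 µm and expect some mixing. Each scan's ratio is mean calcium atomic percent divided by mean phosphorus atomic percent.

I will report each recipe's mean and spread beside its face-on value, since wet polishing may remove soluble calcium salts. Absolute accuracy is unproven, and mixtures can hit 1.67 by chance, so I will check the ranking against diffraction and look for carbonate by infrared.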